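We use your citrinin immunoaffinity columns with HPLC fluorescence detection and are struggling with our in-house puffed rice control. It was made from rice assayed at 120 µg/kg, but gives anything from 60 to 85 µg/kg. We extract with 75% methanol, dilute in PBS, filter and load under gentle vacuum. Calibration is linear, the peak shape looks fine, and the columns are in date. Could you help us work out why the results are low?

The likeliest explanation is that the control no longer contains 120 µg/kg of extractable citrinin, assuming that figure was measured before puffing. Heat degrades citrinin and can bind it to starch and protein, so a true value of 60 to 85 µg/kg is plausible. That would not explain the scatter, which suggests uneven material or variable recovery.

You can separate these in one run. Analyse the control in triplicate unspiked, spiked with 100 µg/kg before extraction, and spiked at the equivalent level in the diluted extract just before loading. Include the original rice if any remains, comparing on a dry weight basis. If both spikes recover at roughly 80 to 110% after subtracting the unspiked result, processing loss is the likely answer. If only the early spike is low, look at extraction or filtration. If both are low, look at the column step or final solution.

For extraction, mill and mix the whole batch finely and take at least 10 g. Puffed rice soaks up solvent, so use enough to keep a mobile slurry and shake for 30 to 60 minutes. Re-extract one residue too, since a fresh spike comes out more easily than incurred toxin. Use glass fibre filters, as nylon can adsorb citrinin.

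At the column, check that the diluted extract is near pH 7.4 and within the methanol limit in the instructions (10% or less is a cautious target). Try gravity loading at about 1 to 2 mL/min, because even gentle vacuum can pull too fast, and collect a second eluate to check for incomplete elution. Match the solvent and acidity of samples and standards, since citrinin fluorescence depends strongly on pH.

If recoveries are good, assign the remixed control its own mean and limits from about 20 results over several days, and store it frozen in sealed portions. If they stay low, load a standard in PBS alone, and send us that result and the lot number should it also fail.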